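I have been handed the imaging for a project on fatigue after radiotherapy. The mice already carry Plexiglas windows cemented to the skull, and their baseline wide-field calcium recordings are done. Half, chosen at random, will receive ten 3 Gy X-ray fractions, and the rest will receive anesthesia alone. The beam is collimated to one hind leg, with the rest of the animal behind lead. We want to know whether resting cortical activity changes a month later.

Can I use these baselines? I would worry if the X-rays passed through the implant, because a treatment course can degrade a cemented Plexiglas window and imitate lost activity in the treated group alone. That would call for irradiating first and implanting afterwards.

Here, though, only the leg is in the beam and the head is shielded, so windows should age alike in both groups. I will keep the baselines, repeat the imaging at the same settings, correct for hemoglobin, and compare each mouse's change between the treated and sham groups.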